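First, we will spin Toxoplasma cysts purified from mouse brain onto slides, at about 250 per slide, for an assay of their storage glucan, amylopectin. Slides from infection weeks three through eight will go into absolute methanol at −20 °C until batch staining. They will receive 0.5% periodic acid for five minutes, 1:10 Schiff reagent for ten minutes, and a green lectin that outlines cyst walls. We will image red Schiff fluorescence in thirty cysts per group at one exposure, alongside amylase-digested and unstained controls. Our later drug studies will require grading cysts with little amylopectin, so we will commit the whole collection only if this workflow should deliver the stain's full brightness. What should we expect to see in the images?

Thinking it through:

Schiff fluorescence depends on how much glucan remains in the cyst and how much of it reacts. Five minutes in 0.5% periodic acid is a conventional oxidation, and so small a reagent should readily enter a permeabilised cyst. Diluting the Schiff reagent is also reasonable, since fluorescence needs far less dye than visible colour does, and densely packed dye quenches itself. The cyst wall contains reactive sugars too, but your lectin outline and amylase control should distinguish those from amylopectin.

Storage is less reassuring. Amylopectin is insoluble in methanol, so it should not dissolve in the freezer. However, methanol extracts membrane lipids and precipitates proteins without crosslinking them. The granules lie free in the bradyzoite cytoplasm, so their retention depends on the material around them. When your slides pass into aqueous acid, Schiff reagent and repeated washes, there will be neither intact membranes nor a covalent protein mesh to hold small granules and loosely associated glucan. Alcohol fixation can preserve glycogen well in tissue, so loss is not certain, but these thin preparations are directly exposed to every wash.

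Would your controls reveal it? Digested and unstained slides establish the background, so a weakened stain could still exceed both and look successful. A single exposure makes images comparable without showing how bright they could have been. Rich cysts would remain visible, while poor ones could sink into the background, removing the distinctions your drug studies need.

The risk, then, is images with clear green walls around dim or patchy red interiors that understate the amylopectin present. I think reduced brightness is more likely than not, though I am less sure of its extent or exact cause. Hold off committing the collection to methanol alone. Add a 4% paraformaldehyde fixation after the methanol, washing thoroughly before oxidation, and first compare that on spare slides with methanol alone and with fresh paraformaldehyde fixation. Bank the remainder only if the postfixed cysts match the fresh ones after background subtraction.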